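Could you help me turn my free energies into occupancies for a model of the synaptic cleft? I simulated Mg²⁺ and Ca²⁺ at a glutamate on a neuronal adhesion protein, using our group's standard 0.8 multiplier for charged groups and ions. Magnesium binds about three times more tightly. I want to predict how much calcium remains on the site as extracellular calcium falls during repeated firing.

Check the affinity ratio first, because every occupancy will inherit it. Threefold corresponds to about 3 kJ/mol, which the shared multiplier can create by underbinding calcium.

Calibrate each ion separately against experimental acetate binding at standard conditions. Try 0.85 for calcium and its partner, and 0.80 for magnesium and its partner, adjusting as needed. Recompute the protein affinities with those settings, compare their ratio with acetate's, and only then calculate occupancies. Because 0.85 lacks validation against protein affinities, carry a range of ratios through your cleft model.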